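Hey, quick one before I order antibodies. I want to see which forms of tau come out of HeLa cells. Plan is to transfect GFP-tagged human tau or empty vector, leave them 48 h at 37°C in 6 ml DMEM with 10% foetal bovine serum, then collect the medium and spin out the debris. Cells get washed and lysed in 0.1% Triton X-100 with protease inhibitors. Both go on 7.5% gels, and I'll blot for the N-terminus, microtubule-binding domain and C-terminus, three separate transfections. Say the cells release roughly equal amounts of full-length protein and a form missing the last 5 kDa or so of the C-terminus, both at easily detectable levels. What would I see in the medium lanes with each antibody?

You should see a doublet of roughly equal bands, about 5 kDa apart, with both the N-terminal and microtubule-binding domain antibodies. The C-terminal antibody should show only the upper band, and the empty-vector medium should have neither.

Both forms keep the N-terminus and the repeats, but only full-length tau has the tail. Assuming your GFP is on the N-terminus, the upper band should run at roughly 80 to 95 kDa, depending on isoform, and a 7.5% gel run well out can separate the pair. Choose a C-terminal antibody whose epitope lies within the last 40 or so residues, because one binding further upstream would see both.

I did wonder about serum albumin, which will be heavy at around 66 kDa. It could bow the lower band with a short tau isoform, but the tag should put both forms above most of it. As your signal is easily detectable, you can keep the load modest, and the two-band, two-band, one-band pattern should be readable. Go ahead and order all three.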